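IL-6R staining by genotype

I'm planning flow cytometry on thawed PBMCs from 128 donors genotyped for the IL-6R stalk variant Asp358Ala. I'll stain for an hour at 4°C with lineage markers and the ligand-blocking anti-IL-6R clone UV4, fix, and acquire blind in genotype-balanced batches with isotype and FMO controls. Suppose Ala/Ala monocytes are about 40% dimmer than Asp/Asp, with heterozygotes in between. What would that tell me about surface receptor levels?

Let's start with what else could make a cell 40% dimmer. Could Ala358 simply bind the antibody less well? UV4 blocks ligand binding, which points to an epitope in the cytokine-binding domains, whereas residue 358 sits in the flexible stalk near the membrane. If we assume roughly 30 nM antibody and a dissociation constant near 1 nM, occupancy is about 97%. To lose 40% of that, we would need affinity to fall about twentyfold. A weaker antibody or a lower concentration would narrow that margin, but a distant stalk substitution is unlikely to change affinity even severalfold.

Next, does anything run out or compete? In 100 µL we have roughly 2 × 10¹² antibody molecules, against perhaps 10¹⁰ receptors on a million cells, so depletion is negligible. An hour at that concentration should bring us close to equilibrium. Plasma IL-6 is normally below a picomolar, and the soluble receptor, although higher in Ala carriers, is only around a nanomolar before we wash it away. Neither can hide 40% of the signal.

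Then we have shedding, since this substitution lies at the protease cleavage site and makes the receptor easier to release. Cleavage is very slow at 4°C, so the staining hour contributes little. Thawing and warm handling could widen the gap, but that would be real receptor loss through the same mechanism that operates in the donor. A small fresh-versus-thawed comparison would matter only if we wanted the exact percentage in circulating cells.

We can therefore conclude that Ala358 lowers surface IL-6R in an allele-dose-dependent way. After background subtraction, that means about 40% less on Ala/Ala monocytes as prepared, or roughly 20% per allele. This fits increased shedding, although the staining alone does not establish the mechanism or the effect on signalling.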